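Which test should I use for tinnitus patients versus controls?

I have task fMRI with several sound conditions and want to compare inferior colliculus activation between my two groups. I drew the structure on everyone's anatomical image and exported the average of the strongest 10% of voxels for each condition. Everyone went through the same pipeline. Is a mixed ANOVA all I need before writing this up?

The ANOVA may be fine, but it cannot tell you whether the result depends on your drawings. An apparent patient increase can disappear when the same scans are measured with a template and fixed voxels. The outline seems to be the main influence, and even an identical pipeline can affect the groups unequally. Larger drawings might include vessels or surrounding activity, while templates might miss poorly registered peaks.

Get an atlas mask, make sure your drawings were blind to group, and name a primary analysis. In both masks, select the top 10% twice, once by condition-specific t and once by an F-test of all sounds against baseline. Use the F-selected set for comparing conditions, and add a whole-mask mean. Convert each to 100 × mean coefficient / mean baseline over the same voxels.

Run your unchanged model on every version and report confidence intervals. Most importantly, hold selection constant, subtract atlas from hand-drawn values, and compare those differences between groups.

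This caution rests on thin evidence, so your effect may well hold. If its sign or rough size changes with the outline, report that dependence.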